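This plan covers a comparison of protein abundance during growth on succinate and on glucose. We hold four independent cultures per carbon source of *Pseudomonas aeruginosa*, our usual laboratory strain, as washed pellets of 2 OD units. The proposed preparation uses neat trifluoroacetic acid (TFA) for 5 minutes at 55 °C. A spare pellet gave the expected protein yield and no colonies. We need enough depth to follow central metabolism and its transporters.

Short TFA treatment can cost much of the identification depth in *Staphylococcus aureus*, even when killing and protein yield look normal. That organism calls for bead-beating, and untested organisms call for a paired comparison of peptide identifications. Our pellets are routine *P. aeruginosa*, for which TFA rivals bead-beating. We will therefore use the acid protocol as proposed.

1. In a fume hood, add 50 µL of neat TFA to each pellet and incubate for 5 minutes at 55 °C. Process both growth conditions together.
2. Neutralise with 450 µL of 2 M Tris base, and confirm that the pH is suitable for trypsin.
3. Measure protein and take the same amount from every sample. Reduce and alkylate it, dilute with water to lower the salt concentration, and digest overnight at 37 °C with trypsin at 1:50.
4. Acidify and desalt the digests. Inject equal peptide amounts in random order, using one gradient and one acquisition method.
5. Search against the strain's protein database and common contaminants, controlling peptide and protein false discovery rates at 1%.
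6. Record peptide counts, missed cleavages and replicate variation as routine quality control. Report coverage as the number of proteins with at least two peptides divided by the number of protein-coding genes. Single runs often reach 35–55%, depending on the instrument.
7. Log-transform and normalise the intensities. Compare carbon sources with moderated t-tests, treating each culture as one replicate, and apply the Benjamini–Hochberg correction. List proteins detected in only one condition separately.

The report will give fold changes and adjusted p-values, grouped by pathway. No additional lysis work is scheduled.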